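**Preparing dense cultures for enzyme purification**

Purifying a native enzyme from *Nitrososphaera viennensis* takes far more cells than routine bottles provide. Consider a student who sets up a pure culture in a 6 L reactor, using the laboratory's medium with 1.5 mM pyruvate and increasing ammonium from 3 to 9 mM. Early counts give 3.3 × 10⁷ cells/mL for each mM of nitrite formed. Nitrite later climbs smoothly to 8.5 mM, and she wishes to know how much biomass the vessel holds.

The ammonium was tripled while the pyruvate stayed the same. Although this organism fixes CO2, it relies on pyruvate to destroy the peroxide it produces, and the reaction consumes pyruvate. Once too little remains, cells can stop dividing yet continue making nitrite. The apparent density of 2.8 × 10⁸ per mL may therefore be far too high.

The remedy is to provide pyruvate at no less than 0.5 times the cumulative molar ammonium, including feeds. This reactor should have received 4.5 mM. The ratio rests on limited evidence, so cell measurements must continue to the end of each run. Purity also needs checking, because pyruvate encourages bacteria.

The student should count now, or measure extracted DNA by fluorometry calibrated against qPCR. If cells have fallen behind nitrite, she should restore the ratio, match any fresh ammonium with more pyruvate, and confirm regrowth by counting. If she must harvest uncounted, she should divide the cells required by her last measured density, then enlarge that volume to cover recovery losses.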